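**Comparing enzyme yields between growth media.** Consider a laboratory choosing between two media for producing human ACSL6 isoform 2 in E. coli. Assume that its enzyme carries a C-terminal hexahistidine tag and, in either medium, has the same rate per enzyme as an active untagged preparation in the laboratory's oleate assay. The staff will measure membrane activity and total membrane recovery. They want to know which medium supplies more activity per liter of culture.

The ordinary yield calculation applies. Tag choice deserves attention when an ACSL6 fusion has not been compared with the unmodified protein, since isoform 2 in bacterial membranes is roughly tenfold less active with a C-terminal S-tag than with N-terminal hexahistidine. That loss is not established for every C-terminal tag, and results differ between labs, so each laboratory should check its own fusion. Here the tagged and untagged enzymes already agree in the relevant host, media and assay. The question is settled for this work.

For each medium, measure the initial rate in a known volume of membrane suspension and subtract the rate of matching empty-vector membranes. Then calculate:

Activity per liter = net rate × (total suspension volume / assayed volume) / culture volume in liters.

Use identical assay conditions, stay within the range where rate is proportional to the membrane added, and repeat with independent cultures. The laboratory should retain its C-terminal tag and select the medium with the consistently higher yield, or the cheaper one if the yields are indistinguishable.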